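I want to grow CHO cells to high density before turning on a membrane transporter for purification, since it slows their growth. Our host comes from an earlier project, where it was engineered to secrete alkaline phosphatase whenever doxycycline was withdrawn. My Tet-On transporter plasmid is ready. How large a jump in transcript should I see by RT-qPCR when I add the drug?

Expect high expression beforehand and probably little jump. Expression upon doxycycline withdrawal suggests that your host makes tTA, the Tet-Off activator. It would drive your new promoter throughout the growth phase, even in tetracycline-free serum, and doxycycline would simply hand control to rtTA.

Because this prediction rests on mechanism, check the old construct records and transfect the host with a Tet-responsive reporter that has no rtTA. If the signal is strong and doxycycline suppresses it, move to tTA-free CHO cells or put the transporter under cumate control.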